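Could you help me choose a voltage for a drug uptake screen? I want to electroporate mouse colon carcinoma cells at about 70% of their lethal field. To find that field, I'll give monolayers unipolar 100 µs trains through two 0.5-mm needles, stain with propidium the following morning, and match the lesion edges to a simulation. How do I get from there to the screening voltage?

Secure the threshold first, since an overestimate could put your screen in the killing range. Stained lesions are largest at 2–4 hours and may contract by morning, making cells look more resistant. Your thin cathode will also bubble under lethal trains this long. The gas probably alters the field, although that remains unproven.

Pair a 1.2-mm hollow stainless steel cathode with a 0.5-mm anode, centers 2.2 mm apart, and model them at 1 V. Pulse separate wells at two voltages that place the edge 0.3–1 mm from the anode. Add 75 µM propidium at 2–4 hours. Measure from the anode center at right angles to the electrode axis, and multiply the modeled field at the edge by your voltage.

Experience varies among labs, so inspect the cathode during your highest-charge train and stain parallel wells at 24 hours. If those lesions are smaller, confirm early death with another viability assay. If they are larger, use the later threshold.

Then set the screening voltage to 0.7 × threshold, divided by your screening electrodes' field per volt.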